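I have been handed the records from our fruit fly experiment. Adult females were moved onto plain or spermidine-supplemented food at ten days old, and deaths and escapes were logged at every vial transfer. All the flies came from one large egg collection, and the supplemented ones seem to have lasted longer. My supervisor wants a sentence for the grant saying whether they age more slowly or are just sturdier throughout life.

What can one collection support? I could fit the Gompertz hazard, a·exp(bt), and announce slower aging if b drops significantly. But a and b compensate: a few extra early deaths on supplemented food raise the fitted baseline and flatten the slope. Another batch could show the same overall benefit with a very different split, and resampling vials would never reveal that.

So I will lead with survival curves and the Cox hazard ratio. Counting from the food switch, I will estimate a and the mortality doubling time, ln(2)/b, for each diet, with intervals, as a description of this batch.

The question my supervisor asked needs independently reared batches. I will fit each separately, take the treated-minus-control slope difference Δb, and compare batches with z = (Δb₁ − Δb₂)/√(SE₁² + SE₂²), then repeat for log(a). Only an effect that returns with similar direction and size earns a label. The evidence I know for this instability is limited and comes from mice, so the repeats will also show how flies behave.

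If the benefit holds up, the grant will say, "Supplementation extended survival; whether it slows demographic aging awaits replication."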